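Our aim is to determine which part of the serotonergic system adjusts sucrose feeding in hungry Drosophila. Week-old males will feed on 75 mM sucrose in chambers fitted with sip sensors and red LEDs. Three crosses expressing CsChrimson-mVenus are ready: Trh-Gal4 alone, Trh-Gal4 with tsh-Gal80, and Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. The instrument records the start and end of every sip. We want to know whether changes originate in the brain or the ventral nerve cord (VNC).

The conventional analysis would label these crosses "all," "brain" and "VNC" and read the location from the labels. However, the third can also express in a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons. Because the SEL cells correspond in position to sugar-responsive neurons, an apparent VNC effect could originate in the brain. We will therefore proceed as follows.

1. We will establish expression before interpreting behavior. Several males of each experimental genotype will be co-stained for mVenus and serotonin, with SEL and PLP counts recorded per animal. The flip-out will be designated "VNC + SEL + PLP" unless imaging excludes those brain cells.

2. All three crosses will run in parallel. The two restricted patterns will be treated as potentially overlapping.

3. Flies will be tested fed or after roughly 24 hours of starvation. Food contact will trigger two seconds of light at a titrated intensity, limiting the locomotor slowing caused by VNC serotonin. Controls will comprise unlit siblings and illuminated genetic controls.

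4. Sip duration and inter-sip interval will be separate outcomes. We will report Cohen's d (mean difference divided by pooled standard deviation) where data are approximately normal, and Cliff's delta, P(test > control) − P(test < control), elsewhere.

5. Effect directions will be compared across crosses and hunger states. Opposite signs will not count as localization, since a few brain neurons may act against the broader population.

6. Conclusions will list every labeled group. Longer sips in starved flip-out males will be assigned jointly to VNC, SEL and PLP cells.

7. Follow-up work will activate SEL cells selectively or remove residual brain expression. A VNC claim will require an effect that remains when imaging confirms an unlabeled brain.

The SEL identification rests on position alone. Neither feeding promotion by these cells nor an indirect locomotor effect is established, and our conclusions will extend only to males eating sucrose.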